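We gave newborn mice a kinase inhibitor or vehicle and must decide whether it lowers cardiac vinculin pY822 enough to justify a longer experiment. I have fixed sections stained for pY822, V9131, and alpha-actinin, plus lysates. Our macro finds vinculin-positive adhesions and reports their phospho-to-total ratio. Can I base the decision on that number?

That number could miss the drug's effect. Neonatal cardiac pY822 is mostly in cytoplasmic puncta that V9131 does not label, so your macro excludes the main pool you hope to reduce. Its ratio also cannot represent the fraction phosphorylated.

Outline entire cardiomyocytes using alpha-actinin in thin, high-magnification confocal images. Subtract background, apply one threshold chosen from negative controls, and compare mean pY822 between groups, with one value per pup.

Verify the puncta against newborn Y822F sections, where they should be absent. Phosphatase treatment and another phospho-antibody are less decisive substitutes. Their failure to coincide with V9131 does not count against them.

Next, add N-cadherin on neighboring sections and divide mean junctional pY822 by mean cytoplasmic pY822. This helps distinguish relocation from an overall decrease.

Finally, blot denatured lysates and calculate the phospho-band over the total band. Go ahead with the longer experiment if whole-cell staining and the blot agree on a reduction large enough for your purpose.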